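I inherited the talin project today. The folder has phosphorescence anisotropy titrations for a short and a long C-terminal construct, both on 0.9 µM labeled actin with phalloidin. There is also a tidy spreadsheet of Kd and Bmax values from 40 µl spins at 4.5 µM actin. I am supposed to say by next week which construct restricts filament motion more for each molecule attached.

Pelleting constants are apparent values that need not hold at another actin concentration. Mine could work for one construct yet overstate the other's binding, making it look feeble per molecule. Subtracting bound talin from the free pool would not reveal that. The evidence for this is sparse, so I need to check both.

I'll spin 200 µl samples at 0.9 µM actin across both titrations, copying the cuvettes' label, phalloidin, buffer and temperature. Then I'll compare bound talin per protomer with the spreadsheet's predictions and plot restriction against the measured values.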